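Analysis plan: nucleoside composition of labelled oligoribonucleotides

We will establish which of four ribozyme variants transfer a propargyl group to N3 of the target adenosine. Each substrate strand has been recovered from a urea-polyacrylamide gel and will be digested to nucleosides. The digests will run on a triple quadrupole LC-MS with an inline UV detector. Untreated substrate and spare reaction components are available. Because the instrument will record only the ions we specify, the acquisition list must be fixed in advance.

The signals in these digests arise from whatever survives the workup. N3 alkylation leaves C2 open to attack by water, giving a ring-opened formamide. With propargyl, this goes on to lose its formyl group, essentially completely, during gel purification. The shift from adenosine therefore passes from +38 through +56 to +28 Da, and monitoring only propargyladenosine could make an active ribozyme look dead.

Our primary positive-mode precursor will be m/z 296.13, the aminoimidazole product. We will also monitor 324.13 for the formamide, 306.12 for the intact adduct and 268.10 for adenosine. Any persistent 306.12 will be compared by retention time with N1, N6 and 2′-O standards.

We will not score activity at 260 nm, where the product seems to absorb poorly and may lie under guanosine. Its alkyne survives, so a biotin azide click and gel shift on undigested RNA will provide confirmation.

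The conversion rate is unknown, so fresh crude reactions will be analysed alongside untreated substrate. Any extension to methyl or allyl will track all three forms, since those adducts convert incompletely.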